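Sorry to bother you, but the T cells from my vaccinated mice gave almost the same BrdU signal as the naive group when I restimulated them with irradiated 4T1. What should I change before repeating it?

I'd change the readout to IFN-gamma and give the cells better antigen presentation. Irradiated 4T1 is a poor, somewhat suppressive stimulator, and the few vaccine-specific cells are easily lost in bulk BrdU, so the vaccine may still have worked.

Harvest spleens 7 to 14 days after boosting and run an overnight ELISpot with 200,000 to 400,000 splenocytes per well. Use your vaccine's peptides at 1 to 2 µg/mL, or AH1 as a candidate for a whole-cell vaccine. Alongside, test 20,000 to 40,000 4T1 cells pretreated with 20 ng/mL IFN-gamma for a day. Wash them thoroughly, and keep mice separate.

Include medium alone, anti-CD3 and tumor alone. A response to peptide but not 4T1 suggests poor presentation. A weak anti-CD3 response points to cell health or suppression, particularly if the mice carry tumors, which fill the spleen with granulocytes. In that case, purify the T cells and add naive splenocytes as presenters.

If both groups' BrdU signals were high, check the tumor-only wells, because irradiated cells can still incorporate it. Serum proteins can also give misleading responses if the vaccine cells were grown in FBS, so include an unrelated BALB/c line.

Should the ELISpot be flat, expand with antigen for five to seven days, adding 20 U/mL IL-2 from day two, and retest. If that also fails with working controls, revisit the vaccine dose and adjuvant.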